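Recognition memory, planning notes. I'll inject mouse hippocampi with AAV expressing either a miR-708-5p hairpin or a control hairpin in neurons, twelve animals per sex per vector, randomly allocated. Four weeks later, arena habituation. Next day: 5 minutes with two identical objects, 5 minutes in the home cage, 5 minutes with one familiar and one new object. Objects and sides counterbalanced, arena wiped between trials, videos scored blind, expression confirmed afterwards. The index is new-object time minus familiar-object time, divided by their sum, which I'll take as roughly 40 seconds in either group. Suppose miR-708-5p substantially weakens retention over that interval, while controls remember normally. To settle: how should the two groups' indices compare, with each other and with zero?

The index measures memory only if both groups investigate the objects and nothing but familiarity distinguishes them. Treated mice could explore less, weakening encoding and making the ratio noisy. However, both groups are taken to explore for roughly 40 seconds at test, which is ample, and the index normalizes for total time. Only a marked deficit confined to the sample phase would confuse the interpretation. Nothing suggests one, and the videos can confirm this.

Handling also leaves odours. Wiping the arena does not remove scent marks from a reused object, and cleaner residue can attract or repel mice. To erase the group difference, such cues would have to guide treated mice as well as memory guides controls. That is unlikely after one brief exposure, particularly if objects are cleaned and dried too. Surgery, AAV and hairpin expression are shared by both groups, and controls are stipulated to remember normally.

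Controls should therefore score clearly above zero, and miR-708-5p mice lower, closer to zero. As a rough illustration, 26 versus 14 seconds gives controls 0.30, while 21 versus 19 gives treated mice 0.05. Partial retention would leave a small positive index and complete loss would give about zero. A reliably negative index is not expected.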